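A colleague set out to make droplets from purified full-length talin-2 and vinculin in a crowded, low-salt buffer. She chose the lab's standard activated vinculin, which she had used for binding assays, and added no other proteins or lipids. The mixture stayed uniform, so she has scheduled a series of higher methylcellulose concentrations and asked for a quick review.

Change the vinculin before changing the crowder, using full-length protein that carries K944Q/R945Q/K1061Q together with N773A/E775A. If her standard mutant has only the latter pair, one of its two head–tail contacts still holds. Such a protein can pass a binding assay yet remain too closed to network autoinhibited talin-2. Cutting vinculin down to its talin-binding domain will not produce droplets either. She should repeat the original mixture with the fivefold mutant and look for round, fusing droplets. This advice rests on low-salt, crowded conditions like hers and may not hold elsewhere.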